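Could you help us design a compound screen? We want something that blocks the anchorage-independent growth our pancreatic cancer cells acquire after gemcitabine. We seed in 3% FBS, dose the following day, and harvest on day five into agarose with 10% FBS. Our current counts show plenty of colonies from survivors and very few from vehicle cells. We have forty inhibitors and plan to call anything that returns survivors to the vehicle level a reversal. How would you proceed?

A gap like yours can arise because survivors gain an ability, or because controls lose one during preculture. Five days in 3% FBS can nearly extinguish colony formation in otherwise competent cells, and embedding them in 10% may not revive it. If that happened here, your supposed reversal could just be inhibition of the line's ordinary growth. The evidence comes from one line and the mechanism is unknown, so establish your own baseline before screening.

1. Grow untreated cells for five days in 3% or 10% FBS and compare them in agar. Use the counts to set density and imaging. If serum history has no effect, keep your present pair.
2. If it matters, run gemcitabine and vehicle at both concentrations from seeding, with matched attachment and recovery times. Keep the 3% vehicle arm, because a 10% reference alone could obscure the drug's effect.
3. Harvest uniformly into 10% FBS, leave large, granular survivors in, and take three viable counts per arm.
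4. In triplicate 96-well cultures, layer 5,000 viable cells in 100 µL of 0.35% low-melting agarose onto 50 µL of 1% agarose, each with 10% FBS.
5. Count on a fixed day between 10 and 20. Divide colonies by viable input, then subtract vehicle from gemcitabine within each concentration. Avoid ratios to nearly empty wells.
6. Examine the 10% vehicle arm first. If it grows while viable 3% controls fail, your proposed hit threshold is a suppressed baseline. If both fail, investigate viability, the gel and whether the line can grow in agar.

If gemcitabine raises efficiency at both concentrations, screen in full serum for compounds that remove that excess. If survivors surpass only the 3% control, describe the screen as targeting survivor growth after low-serum treatment. In either case, test hits on full-serum parental cells before calling them selective for survivors.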